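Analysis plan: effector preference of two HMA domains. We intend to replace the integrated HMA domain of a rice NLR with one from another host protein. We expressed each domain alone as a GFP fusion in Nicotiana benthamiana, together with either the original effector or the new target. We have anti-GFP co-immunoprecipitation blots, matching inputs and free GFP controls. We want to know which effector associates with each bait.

A rushed reading could mistake poor expression for a lack of association, so we will check inputs and bait recovery first. We will then compare each effector band with its free GFP control and report the associations as usual.

When the bait is a full-length chimeric NLR, the original effector can come down through the retained regions without triggering anything. That calls for a domain-deleted receptor. Our baits are isolated domains, so those regions are absent, and free GFP already represents the bait without its domain. No additional construct is needed.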